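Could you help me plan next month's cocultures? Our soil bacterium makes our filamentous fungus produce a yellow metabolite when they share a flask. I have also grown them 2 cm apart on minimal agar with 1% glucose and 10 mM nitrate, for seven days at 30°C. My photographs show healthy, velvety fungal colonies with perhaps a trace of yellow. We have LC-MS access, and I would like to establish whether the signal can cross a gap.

Make thinning the fungus your priority. Your medium is minimal, but it supports enough growth to obscure induction, probably by dividing the signal among too many cells.

1. Pour a base without added carbon or nitrogen, using agar with 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre.
2. Punch two 15 mm holes per plate, varying their separation. Put your minimal agar in one and bacterial growth agar in the other.
3. Inoculate each partner on its own plug, leaving the bacterium off some plates. Those controls must spread without yellowing. Do not feed the base to prevent starvation colour.
4. Keep the plates at 30°C for about a week, watching for yellow in the sparse hyphae facing the bacterium before contact. If it is faint, reduce fungal density further.
5. Replace the bacterium with 10 µL of sterile-filtered seven-day supernatant on a small plate. Even a weak response, absent with uninoculated broth, argues against a need for contact.
6. Confirm the metabolite by LC-MS.

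Support for this layout comes from a single pairing, so run your present plates alongside it.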